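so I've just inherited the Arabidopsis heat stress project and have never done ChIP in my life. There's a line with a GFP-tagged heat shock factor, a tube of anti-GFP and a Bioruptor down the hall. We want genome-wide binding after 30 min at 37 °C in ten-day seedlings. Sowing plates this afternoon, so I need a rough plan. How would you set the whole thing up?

Sow for heated and unheated samples of both the tagged line and wild type, in triplicate, plus a practice batch. Allow 1 to 2 g each, roughly two or three dense plates, on mesh for quick harvesting.

Float sealed plates in a 37 °C bath for 30 minutes, then immediately vacuum infiltrate with 1% formaldehyde for 10 to 15 minutes. Quench with 125 mM glycine, rinse, blot and freeze. Grind, isolate nuclei and sonicate to 200 to 500 bp, testing 10 to 20 cycles of 30 seconds on/off. Save 5% as input, IP overnight with 2 to 5 µg antibody and protein A/G beads, wash, reverse crosslinks and purify.

Run qPCR on the practice batch first. Roughly tenfold enrichment at the HSP101 promoter over wild type justifies sequencing, at 20 million reads each. Require peaks to exceed both input and the wild-type anti-GFP IP from the same temperature, since heavily transcribed heat shock genes may rise above input without any binding.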